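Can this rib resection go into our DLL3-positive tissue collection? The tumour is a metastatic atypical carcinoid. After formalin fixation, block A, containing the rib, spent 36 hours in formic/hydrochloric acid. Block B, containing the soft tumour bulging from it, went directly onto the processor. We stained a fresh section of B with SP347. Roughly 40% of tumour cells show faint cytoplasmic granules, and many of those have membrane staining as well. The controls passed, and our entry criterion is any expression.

Yes, enter it as positive on the strength of block B.

The question to ask with a bone resection is what happened to the particular piece that was stained. A day or two in formic/hydrochloric acid can reduce genuine SP347 signal and make negative cells acquire membranous staining. Had you stained block A and seen membranes alone, you would have had to call it indeterminate and look for undecalcified tumour from the same lesion.

You already have exactly that material. Block B never entered the acid, so the treatment of A has no bearing on your slide. Cytoplasmic granules are the usual appearance of DLL3, and membranous staining can accompany them in routinely processed tumour. Neither the faintness nor the mixed pattern is grounds for rejection.

Record both compartments and score as usual, adding the percentage of weak cells, twice the percentage of moderate cells and three times the percentage of strong cells. If all 40% are weak, the H-score is 40. Note in the catalogue that the result belongs to block B.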